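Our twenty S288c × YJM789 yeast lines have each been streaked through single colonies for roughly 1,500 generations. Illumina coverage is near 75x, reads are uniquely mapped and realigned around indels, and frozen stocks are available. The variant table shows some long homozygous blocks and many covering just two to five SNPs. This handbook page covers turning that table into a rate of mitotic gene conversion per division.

Require ten consecutive SNPs homozygous for the same parent before a tract enters the rate.

1. Set shorter runs aside as unconfirmed before joining any neighbors. Good coverage and careful alignment still leave occasional false diploid calls, which can rival rare conversions in number.
2. Dissect tetrads from several stocks and sequence a complete set of four spores from each. Recovering both parental alleles disproves a tract.
3. Use, for all twenty lines, the lowest threshold that admits no disproved tract, because ten may not suit our caller. Report independently verified short tracts separately.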